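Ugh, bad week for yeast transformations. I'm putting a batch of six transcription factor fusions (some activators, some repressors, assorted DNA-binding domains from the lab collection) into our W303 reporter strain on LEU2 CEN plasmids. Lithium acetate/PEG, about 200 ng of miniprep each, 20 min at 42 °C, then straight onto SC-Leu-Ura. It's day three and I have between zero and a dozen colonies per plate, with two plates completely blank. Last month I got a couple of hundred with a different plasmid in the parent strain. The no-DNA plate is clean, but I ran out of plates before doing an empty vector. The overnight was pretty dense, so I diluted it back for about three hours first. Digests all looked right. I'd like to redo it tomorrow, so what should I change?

My bet is low transformation efficiency, since activators and repressors alike did badly. Tomorrow I'd change these things:

- Extend the heat shock to 40 minutes at 42 °C and use 0.5 to 1 µg of plasmid.
- Dilute a fresh overnight to OD600 0.2 in warm YPAD and allow two doublings, usually four to five hours. Three may have been too short after a dense overnight. If the reporter is on a URA3 plasmid, grow the overnight in SC-Ura.
- Make fresh 50% PEG 3350, because evaporation changes its concentration, and boil the carrier DNA for five minutes before chilling it.
- Use about 10^8 cells per tube, remove all the PEG afterwards, resuspend gently in water and plate everything.

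Pour extra plates today, with adenine, as standard W303 needs it. Include no DNA, empty vector, and last month's plasmid in both strains on suitable selection.

If only the parent transforms well, streak the reporter strain on SC-Ura and check the double dropout recipe. If both do badly, borrow working reagents. Only if the empty vector gives hundreds while particular fusions fail again would I suspect those preps or toxicity, and then I'd re-prep them and try a weaker promoter. If a persistent failure is Zif268 fused to Tup1 or Sin3, I'd rebuild it on TetR with a matching reporter, since those fusions can stall growth even at moderate expression, probably by repressing host genes.

Meanwhile, restreak two or three colonies from each successful plate, as those may be all you need.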